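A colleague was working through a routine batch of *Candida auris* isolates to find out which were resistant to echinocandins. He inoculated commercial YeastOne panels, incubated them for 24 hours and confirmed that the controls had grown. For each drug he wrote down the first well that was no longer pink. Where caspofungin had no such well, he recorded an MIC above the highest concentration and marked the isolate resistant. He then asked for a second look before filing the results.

The resistant calls are premature. The dye shows that cells are metabolizing, which they can do while their growth is inhibited. Wild-type *C. auris* often gives paradoxical pink wells at high caspofungin concentrations, and in a minority of isolates the pink covers the row. Mutants give the same appearance, so his readings cannot tell the two apart. He should proceed as follows, repeating any plate that is now well past its reading time.

1. Separate the caspofungin rows that change color from those that do not. For the former, keep the first purple or blue well and disregard pink wells at higher concentrations.

2. For every completely pink row, inspect the well bottoms through a magnifying mirror. Find the lowest concentration with around 50% less growth than the drug-free control and record that as the MIC, paying no attention to color. This is the correction that matters most, and it should remove most of the false resistant calls.

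3. Leave the result off scale only where no well shows that reduction, and write down the endpoint used for each isolate.

4. Keep the color readings for micafungin, anidulafungin and fluconazole. Switching these to growth would let more resistant isolates pass as susceptible.

5. Refer any isolate with micafungin or anidulafungin above 0.25 mg/L for *FKS1* sequencing or confirmatory testing, whatever caspofungin shows. Waiting for the tentative CDC breakpoint of 4 mg/L could miss something like a third to a half of mutants.

6. Validate the procedure before adopting it. Have two blinded people read sequenced wild types and mutants both ways, including some with fully pink rows, and run reference microdilution from the same suspensions. Count errors in both directions, also against genotype, since the reference method can miss mutants.

Judging growth is subjective and outside the manufacturer's instructions. The evidence is limited, mainly concerns clade I and does not cover patient outcomes, so 0.25 mg/L should serve only as a screen.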